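To screen for compounds that protect the protein PAI-1, you first need a copper dose that inactivates it. Try finding that dose in its high-salt holding buffer, and the protein seems resistant. The salt, possibly by weakening copper binding, suppresses the very reaction you want.

Or suppose you're ageing a protein at body temperature, comfortably below its published melting point. Your formulation contains a detergent for solubility, which probably also favours unfolding, and much of your sample is unfolded on day one. Both times, something added generously for one purpose has a say in another. Keep that in mind for this choice.

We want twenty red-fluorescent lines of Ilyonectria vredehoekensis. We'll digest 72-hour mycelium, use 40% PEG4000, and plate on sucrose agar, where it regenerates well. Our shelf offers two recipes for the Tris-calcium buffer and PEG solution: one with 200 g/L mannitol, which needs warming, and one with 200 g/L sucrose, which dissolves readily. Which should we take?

Sucrose is tempting. But the sugar is our salt or detergent, present in bulk to protect the cells. Regeneration tells you about that protection, and leaves open what happens when PEG and DNA arrive. Unlike the salt, it can't simply be diluted away, because protoplasts would burst.

No analogy tells you which sugar wins, and the mechanism is unknown. You have to know that in this species mannitol gives some thirty to forty times more transformants. With sucrose in the buffer, you risk very few colonies, and a lot of misplaced doubt about your DNA.

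So take mannitol. Per 100 mL, use 20 g with 0.735 g calcium chloride dihydrate and 5 mL of 1 M Tris, pH 8.0, and make the PEG in that buffer. Sucrose plates are still worth trying afterwards. The buffer is close to saturation, so warm it and check for crystals before use.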